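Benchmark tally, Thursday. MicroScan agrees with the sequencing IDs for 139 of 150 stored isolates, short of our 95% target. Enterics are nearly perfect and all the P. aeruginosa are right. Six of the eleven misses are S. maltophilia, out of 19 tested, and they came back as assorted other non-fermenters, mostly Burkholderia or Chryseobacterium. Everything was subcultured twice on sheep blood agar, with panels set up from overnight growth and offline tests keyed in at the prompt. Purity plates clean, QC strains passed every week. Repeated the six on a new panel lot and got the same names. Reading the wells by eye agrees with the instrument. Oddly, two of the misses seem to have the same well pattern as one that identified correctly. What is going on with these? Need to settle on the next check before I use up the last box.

My best bet is the keyed-in oxidase result. Identical wells giving different names points to an offline entry, and S. maltophilia can read positive with one oxidase product and negative with another, even when the usual QC strains pass. Some strains are truly positive, and late reading or blood agar carryover could also give a false positive. I can check without opening the last box.

1. I'll compare the oxidase entries and full biotype numbers for all 19, starting with the three that look alike. The misses should be the ones entered as positive.
2. I'll look up those six biotypes with oxidase negative, preserving the original records. If they become S. maltophilia at 85% or more, that explains it, but only a negative retest justifies changing an entry.
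3. I'll repeat the oxidase blind on the six and a few correct isolates, using our product and another manufacturer's, from both blood agar and plain tryptic soy agar, with controls and each product's reading time. Positives only with ours implicate the product. Negatives throughout suggest reading or entry error, while positives only from blood implicate the medium. Positives throughout suggest truly positive strains and a database limitation.

If it's the product or procedure, I'll verify the fix on other confirmed S. maltophilia, apply it to all the non-fermenters and report accuracy before and after. Recovering all six gives 145/150, or 96.7%, and four would clear the target. Truly positive strains stay as misses, with a rule to confirm Burkholderia and Chryseobacterium calls by MALDI-TOF or sequencing.

If the oxidase entries all match, I'll compare the other offline entries and read times, then send the biotypes to Beckman Coulter.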